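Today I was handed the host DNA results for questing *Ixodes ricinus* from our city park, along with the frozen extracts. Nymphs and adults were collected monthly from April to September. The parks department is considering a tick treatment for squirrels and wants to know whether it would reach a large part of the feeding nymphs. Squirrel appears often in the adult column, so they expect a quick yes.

An adult tick has fed twice, and DNA from its larval meal can survive both molts inside midgut cells. That meal may be detected about as often as the nymphal one, sometimes alone. If squirrels mostly feed larvae, reading my adult column as nymphal meals would oversell the treatment.

So my first decision is to label every adult detection "larval or nymphal meal, stage unresolved." Neither a strong signal nor my expectations about squirrels can date it. I will estimate larval hosts from the questing nymphs, which have fed only once.

I need triplicate assays of each extract, since one aliquot can miss scarce template. Two hosts in an adult both stay if negative controls are clean and cross-hybridization is excluded. More than two, or more than one in a nymph, means investigating contamination or interrupted feeding.

Next I will count each host once per tick and divide its detections by all host detections, separately by stage. These are shares of detected meals, and I won't adjust them for blood DNA content, which need not predict detection. I will compare shares and detection rates by month, remembering that fading DNA can mimic changed feeding.

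The department's answer depends on squirrels' nymphal share, roughly (A − fL)/(1 − f). Here A is their share in adults, L is their share in questing nymphs, and f is the larval fraction of adult detections. I am assuming comparable cohorts and detectability. If A were 0.3 and L were 0.5, the answer would be 0.3 at f = 0, 0.1 at f = 0.5, and zero at f = 0.6. I will vary f widely, drop negative answers, and report only what holds throughout.

Carryover evidence is slim and laboratories disagree, so I cannot borrow a value for f. Before saying yes, I want a check against nymphs collected from the park's animals.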